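When you use spin-label EPR to learn how cholesterol changes lipid motion, the probe's slowdown need not be the host lipid's. In all-atom simulations of fluid DPPC, 30 mol% cholesterol strongly orders chain carbon 5 but barely changes the effective correlation time of that segment's axis. A phospholipid nitroxide at the same position (5-PC) slows about twofold. Transferring the probe's change therefore gives a slowdown that the host's fitted time doesn't show. This rests on one force field, and results differ between labs, so check your own system.

Why the two differ is unsettled. Hydrogen bonds to cholesterol near the label may slow the probe, although unlabelled lipids form similar bonds. Alternatively, the host may slow too, in motions that a single averaged time or a short run hides.

Simulate the labelled bilayer with and without cholesterol at each temperature you need.

1. Match the axes, because the result depends on which you follow. Use the cross product of the two N–C bonds for the nitroxide, and of the two C–H bonds at the same carbon for the host.

2. For each unit axis u, calculate C(t) = ⟨P2(u(0)·u(t))⟩, averaging over molecules and time origins. If it doesn't reach a plateau, run longer.

3. Fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Report the order S and the effective time wτ1 + (1 − w)τ2 separately.

4. Compare probe and host, with uncertainties from independent runs. In simulated DPPC their order agrees closely, but the probe is about three to five times slower without cholesterol and six to ten times slower with it, so one conversion factor won't serve both.

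5. Predict spectra from the trajectories and compare them with experiment. Twelve probes followed for 100 ns each is workable, but check that the line shape converges. Broadening reflects both order and time, so it doesn't by itself confirm slowing. To test the host's simulated motion, first try comparing its C–H bond dynamics with NMR relaxation.

The pattern holds at 308–333 K, which extends slightly below DPPC's melting point. Over that range, chain-end and cholestane probes gain order with little change in time. At 298 K, carbon 5 speeds up while its probe slows slightly, so they still disagree. The pattern isn't established for unsaturated lipids, other cholesterol fractions or real membranes.

If cholesterol changes probe and host times by factors that differ beyond error, don't transfer the probe's change. If they agree within small errors, the probe tracks the host's relative change for that model and condition.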